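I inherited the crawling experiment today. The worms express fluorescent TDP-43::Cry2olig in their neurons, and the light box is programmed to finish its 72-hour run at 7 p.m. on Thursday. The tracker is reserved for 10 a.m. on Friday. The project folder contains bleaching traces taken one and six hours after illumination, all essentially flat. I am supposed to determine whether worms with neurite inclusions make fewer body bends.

That leaves fifteen dark hours, and my evidence covers six. Flat traces only rule out rapid exchange. These inclusions can look that immobile and still dissolve around hour twelve, so Friday's worms might show mostly nuclear fluorescence. Any slowness could be leftover damage.

I will move the whole exposure so that it ends at 10 a.m., finish tracking by 4 p.m., and image siblings during the run.

The twelve-hour estimate is qualitative, and labs do not all see the same thing, so I need our own curve. I will use different plates at 0, 1, 6, 12, 16 and 24 hours, because blue imaging light could rebuild clusters. After counting inclusions over the first 20 micrometers of neurite, I will subtract the age-matched dark mean and divide by that difference at time zero. Future tracking belongs where this ratio stays near one. If it drops, I will check for nuclear signal in intact cells.

I also need dark-reared siblings and illuminated Cry2olig-only worms on the tracker, since either can crawl abnormally.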